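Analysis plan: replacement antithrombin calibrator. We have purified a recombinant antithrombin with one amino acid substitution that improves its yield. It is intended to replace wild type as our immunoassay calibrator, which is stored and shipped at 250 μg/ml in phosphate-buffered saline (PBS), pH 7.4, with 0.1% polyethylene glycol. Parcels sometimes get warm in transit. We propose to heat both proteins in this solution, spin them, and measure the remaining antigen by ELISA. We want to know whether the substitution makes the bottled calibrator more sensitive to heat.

The test medium must match the place where the protein needs to be stable. When that place is a cell, dilute buffer can hide a defect, because concentrated macromolecules favour self-association. Such questions require heating both proteins with and without a crowder such as 30% Ficoll. This calibrator stays in dilute PBS, and 0.1% polyethylene glycol is too little to crowd it. The comparison will therefore go ahead in the formulation buffer alone.

1. Before collecting data, we will record the largest loss of heat stability that we would accept.
2. We will prepare both proteins at 250 μg/ml in one batch of formulation buffer, since aggregation depends on concentration.
3. A pilot spanning 37–70°C will locate each transition. The main run will sample every 2°C around it.
4. Both proteins will be heated together for two hours, at least in triplicate, while matched controls remain at 4°C.
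5. We will chill the tubes, centrifuge at 10,000 × g for 20 minutes, and assay the supernatants by polyclonal ELISA.
6. Each reading will be expressed as a percentage of that protein's cold control. We will fit the midpoint of each curve, T50, and report ΔT50 = T50(variant) − T50(wild type) with its confidence interval.
7. We will examine selected supernatants by native PAGE, because soluble multimers can mask epitopes and lower the signal without precipitating.

The variant will pass if the confidence interval excludes a loss larger than our margin, and fail if the whole interval lies beyond that margin. An interval that straddles the margin will call for more replicates. The conclusion will cover irreversible heat damage in this formulation, and shelf life will be established separately under actual storage conditions.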